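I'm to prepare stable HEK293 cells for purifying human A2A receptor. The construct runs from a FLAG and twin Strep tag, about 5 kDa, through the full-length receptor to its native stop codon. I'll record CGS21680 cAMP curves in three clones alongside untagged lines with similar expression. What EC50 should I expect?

A fusion will be representing the natural protein, and attachments can bring interactions of their own. I remember a mutant kinase that gathers at ciliary tips with a green tag but not a red one, possibly because the green tag self-associates.

For trouble here, the attachment would have to interfere with signalling contacts. A bulky protein G cassette on A2A's tail probably does so, since it costs about 20-fold in potency despite normal antagonist affinity.

But my tag comes first in the reading frame, and this N-terminal tag is known to preserve A2A function in these cells, even without a signal peptide. I expect a tagged-to-untagged EC50 ratio near one and a similar maximum. I'll run the curves and purify as planned.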